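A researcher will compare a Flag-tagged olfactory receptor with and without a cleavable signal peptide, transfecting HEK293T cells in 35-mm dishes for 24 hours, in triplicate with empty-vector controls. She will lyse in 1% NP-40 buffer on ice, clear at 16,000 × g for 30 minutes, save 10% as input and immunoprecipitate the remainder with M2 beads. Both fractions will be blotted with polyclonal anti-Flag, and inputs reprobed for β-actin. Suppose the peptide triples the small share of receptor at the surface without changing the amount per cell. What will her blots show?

Your blots sample receptor from the whole cell. NP-40 solubilises both the plasma membrane and the endoplasmic reticulum, and the M2 beads meet the receptor only after those pools have mixed. Moving receptor from one to the other therefore adds no Flag to the lysate. The signal peptide is removed during synthesis, so the mature proteins should also be essentially the same size.

One concern is incomplete recovery. Olfactory receptors can aggregate, and some may pellet during clearing or escape the beads. Losing the same share of both constructs would leave the comparison intact, so distortion requires preferential recovery of the surface form. Suppose, as a rough illustration, that the surface share rises from 3% to 9%, and surface receptor is recovered twice as efficiently as internal receptor. The band would strengthen by only about 6%. A convincing difference would require most internal receptor to be missed, which is unlikely when so much lies in detergent-soluble ER membranes. The inputs also provide a comparison independent of bead capture, and M2 recognises Flag with or without a preceding methionine.

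Surface receptor may also carry more mature glycans and migrate more slowly. Since it remains a small minority, this would at most add a faint upper smear.

You should expect Flag bands of about equal intensity and the same mobility with and without the peptide, in both inputs and immunoprecipitates. The monomer should run at roughly 30 to 40 kDa, possibly with higher oligomers, and the immunoprecipitates should be stronger than the inputs. Actin should be even, and empty-vector lanes should lack receptor bands, although antibody chains may appear faintly. The threefold surface gain will be effectively invisible, and showing it requires live-cell Flag staining or surface biotinylation.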